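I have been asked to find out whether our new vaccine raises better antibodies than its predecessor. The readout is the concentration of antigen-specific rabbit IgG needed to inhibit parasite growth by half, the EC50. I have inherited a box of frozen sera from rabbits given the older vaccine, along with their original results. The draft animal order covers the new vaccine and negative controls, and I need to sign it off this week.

My first thought is to run the frozen samples beside the new ones. But what would that control? It would equalize the assay, while leaving each vaccine tied to its own batch of rabbits. Cohorts given an identical vaccine can differ two- to threefold in EC50, even per microgram of specific IgG. That could invent an improvement or bury one.

So the order has to grow. I will randomize one batch among the new vaccine, the predecessor on its original regimen, and negative controls, with one facility, one immunization period and equal intervals from last dose to bleed. I will assay everything together, fit one EC50 per rabbit, and take the geometric mean ratio and confidence interval from those groups alone.

Could I just match the old breed and schedule? Nobody has shown that to be enough. The evidence for cohort shifts is thin and their cause unknown, but my box lets me check. Old sera that miss their original values suggest drift or storage damage. If they reproduce them yet differ from the fresh predecessor group, I should suspect cohort or vaccine lot.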